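What can good controls miss? Catalase is added to honey to remove peroxide and reveal its antibacterial share. Controls can confirm that the enzyme works and is harmless, yet overlook that it also weakens methylglyoxal, another antibacterial component, inflating peroxide's share.

Similarly, capsaicin is applied to blood vessels to disable sensory nerves, but indirectly suppresses the lining's nitric oxide too. Backup signals keep the routine relaxation test normal, so nerves get too much credit for dilation.

Neither set of controls asks what else the blocker changes.

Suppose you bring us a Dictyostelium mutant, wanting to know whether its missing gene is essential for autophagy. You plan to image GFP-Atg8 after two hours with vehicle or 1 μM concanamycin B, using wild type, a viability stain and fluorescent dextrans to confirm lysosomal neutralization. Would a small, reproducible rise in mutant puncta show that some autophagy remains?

Your controls, too, show that a blocker works, and leave its other effects to be counted as the intended one. The counterpart of methylglyoxal or nitric oxide is probably reporter on nonautophagic structures. This exposure can shift counts slightly with no autophagy at all, so you might wrongly call an essential gene dispensable.

Before interpreting the rise, run a known null, such as an atg1 knockout with the same reporter, through a pilot beside wild type. Sample drug and vehicle at half-hour intervals to 120 minutes. Exposure is long enough once lysosomes are impaired and wild type reproducibly gains puncta, and too long once the null responds, whether or not inhibition is complete. Test your mutant between those times, confirming that the null's confidence interval there excludes a rise as large as your mutant's.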